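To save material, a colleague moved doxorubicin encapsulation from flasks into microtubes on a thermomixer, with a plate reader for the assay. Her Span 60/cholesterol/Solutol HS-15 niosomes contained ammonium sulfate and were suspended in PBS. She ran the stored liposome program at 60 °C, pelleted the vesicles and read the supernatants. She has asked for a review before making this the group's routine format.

Turn off the heating and load in 0.1 M Tris, pH 9.0, exchanging the buffer just beforehand. Allow about an hour in darkness, without shaking. In any vessel, these membranes admit doxorubicin at room temperature, while 60 °C apparently discharges the gradient that drives accumulation. Replacing PBS should roughly double measured entrapment, probably by leaving more drug uncharged. Add tubes with Tris inside and outside the vesicles, since some uptake requires no gradient, and vesicle-free tubes to reveal precipitation. Supporting evidence is sparse, so run the old program once for comparison.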